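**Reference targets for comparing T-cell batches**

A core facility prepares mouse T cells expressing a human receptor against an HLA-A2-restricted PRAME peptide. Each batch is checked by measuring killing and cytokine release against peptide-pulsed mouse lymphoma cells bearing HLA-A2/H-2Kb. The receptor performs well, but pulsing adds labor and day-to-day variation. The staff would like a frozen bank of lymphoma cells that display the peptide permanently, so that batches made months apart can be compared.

A single-chain trimer suits this purpose because it links peptide, β2-microglobulin (β2m) and heavy chain in one protein. Here the heavy chain combines HLA-A2 α1 and α2 with H-2Kb α3, which engages mouse CD8.

The familiar recipes are unreliable for this chimera. With mouse β2m and either Y84A or a disulfide trap between Y84C and the linker, it can elicit no response, making good batches appear inactive. Expressing the whole antigen beside the heavy chain can also fail, possibly through poor processing or loading in mouse cells.

Prepare the reference line as follows.

1. Place the epitope directly after the human β2m leader.
2. Continue with a 15-residue glycine-serine linker lacking cysteine, mature human β2m and a 20-residue glycine-serine linker.
3. End with the membrane-anchored chimeric heavy chain, retaining Y84 and introducing H74L in mature numbering. Prepare a matching construct with an irrelevant epitope.
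4. Qualify the T cells on pulsed cells expressing the untethered heavy chain. Pretreat those targets with IFN-γ if surface HLA is low.
5. Verify surface trimer with an antibody to human β2m.
6. Measure killing and cytokines against both trimer lines. Include undiluted supernatant, since an untested construct may yield only background.
7. If recognition is absent, alter β2m species and groove substitutions independently, selecting by specific response.
8. Test a nearly nonbinding TCR, because abundant tethered antigen can flatter poor receptors to a degree that differs between lines.
9. If the bank will also supply animal work, compare its growth with the parental line in HLA-A2/H-2Kb transgenic mice.

This design is the best-supported starting point, but its evidence is narrow and each epitope needs fresh validation. Whether human β2m, native Y84 or H74L restores recognition is unknown. The caution does not extend to fully human or fully mouse trimers, and no trimer measures natural antigen processing.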